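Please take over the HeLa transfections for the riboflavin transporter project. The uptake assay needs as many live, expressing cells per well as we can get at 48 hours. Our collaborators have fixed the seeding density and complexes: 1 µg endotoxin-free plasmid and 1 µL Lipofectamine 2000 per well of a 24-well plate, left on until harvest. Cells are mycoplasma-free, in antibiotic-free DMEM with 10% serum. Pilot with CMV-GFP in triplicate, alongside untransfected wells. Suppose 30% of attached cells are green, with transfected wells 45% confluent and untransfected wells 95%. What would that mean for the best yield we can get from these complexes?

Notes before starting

Thirty percent of 45% is about 14% of the well covered by green cells, or roughly one expressing cell for every seven in an untransfected well. It's tempting to call that the ceiling, since I can't alter the complexes. But I would only be scoring survivors, and about half the expected population would be missing.

Could the gap be trivial? Confluence measures area, so rounding might exaggerate it, though a halving still suggests substantial death or arrest. Endotoxin, mycoplasma and antibiotics are already excluded, and the healthy controls clear the medium. GFP overexpression could contribute, but it seems an unlikely sole cause within two days.

What matters more is which cells disappear. A microgram is a heavy DNA load for this well size, and it stays on throughout. Cells taking up the most complex receive the most lipid and cytosolic DNA, which HeLa can sense through cGAS and STING. The resulting stress can suppress translation, halt division and trigger apoptosis. Losses could therefore fall mainly on successfully transfected cells. If every missing cell belonged to that group, potential green coverage would be about 64%. That is an extreme bound, but it shows how little 30% tells me about delivery.

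Reducing the dose or changing the medium early would break the collaborators' conditions. The cells' response is still open to change, though. Blocking caspases should preserve cells undergoing apoptosis whether lipid or DNA started it, although it won't reverse arrest or prevent necrosis.

So I'd read that result as a yield probably limited by survival, with room to improve using identical complexes. I'm quite sure it establishes no ceiling, and only moderately sure I can recover much. I'll repeat the pilot with the caspase inhibitor Q-VD-OPh or vehicle added at transfection, comparing absolute live green cells per well. Before adopting it, I'll confirm with the transporter plasmid that specific riboflavin uptake rises too, since rescued cells could stay attached yet transport poorly.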